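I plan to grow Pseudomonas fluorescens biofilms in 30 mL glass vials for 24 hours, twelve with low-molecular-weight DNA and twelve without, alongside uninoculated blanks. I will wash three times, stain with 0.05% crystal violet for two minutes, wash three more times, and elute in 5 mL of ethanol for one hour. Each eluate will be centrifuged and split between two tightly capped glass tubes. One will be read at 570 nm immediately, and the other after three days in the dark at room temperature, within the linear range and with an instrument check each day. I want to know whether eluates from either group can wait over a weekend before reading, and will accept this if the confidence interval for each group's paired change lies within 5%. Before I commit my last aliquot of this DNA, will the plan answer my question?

Splitting each eluate works strongly in your favour. Biofilms vary a good deal between vials, and washing, brief staining and incomplete elution add more variation, but all of that happens before the split. Both tubes inherit the same dye concentration, so their difference reflects storage and reading error.

The DNA deserves a thought because it binds crystal violet and is poorly soluble in ethanol. Could it carry dye out of solution over three days? Six washes should remove most free DNA, and centrifugation will remove cells and material that has already precipitated. If something remains and slowly alters the absorbance, that is a real storage effect, and you will detect it because the DNA group has its own paired comparison. Extra staining caused by DNA would complicate a claim about biomass, but you are asking only whether the reading holds.

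Evaporation would concentrate the dye and light would fade it, and your tight caps and dark storage deal with both. Any remaining loss to the glass is part of what a weekend wait would really do. The daily instrument check guards against mistaking drift for a change in the sample, working in the linear range keeps saturation from hiding one, and the blanks show how much signal comes from the vials themselves. Five millilitres is also enough for two ordinary cuvette readings.

As for precision, twelve pairs give a 95% confidence interval extending about 0.64 standard deviations either side of the mean change. If the paired changes have a standard deviation of 3%, that is about two percentage points, comfortably inside your limits when the true change is small. I cannot know your scatter in advance, but repeat readings of a clear dye solution should usually do that well. Requiring the whole interval to fit also prevents noisy data from passing as evidence of stability.

Yes, I am fairly confident that the plan will answer your question for both groups. Use the aliquot and run it as written.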